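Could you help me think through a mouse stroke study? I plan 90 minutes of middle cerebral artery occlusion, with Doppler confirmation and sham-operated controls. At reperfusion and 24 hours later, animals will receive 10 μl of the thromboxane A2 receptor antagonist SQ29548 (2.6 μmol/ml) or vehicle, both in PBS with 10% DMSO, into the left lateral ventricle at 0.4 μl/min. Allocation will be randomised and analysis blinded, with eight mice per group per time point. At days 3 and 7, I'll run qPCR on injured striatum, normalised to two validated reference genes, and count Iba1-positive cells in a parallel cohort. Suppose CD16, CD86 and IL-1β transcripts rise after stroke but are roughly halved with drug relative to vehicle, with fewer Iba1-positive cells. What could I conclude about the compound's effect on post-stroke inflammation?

Let's start with what differs between our two stroke groups. DMSO can affect inflammation and neuronal survival, and each injection puts 1 μl of it into the ventricle. But both groups receive the same solvent, volume and slow infusion. To produce a false halving, DMSO would have to act very differently when the drug is present, and we have no particular reason to expect that. It may shift the baseline in both groups, but the comparison with vehicle holds.

Next, we ask what a halved transcript means in a piece of striatum. CD16, CD86 and IL-1β come largely from microglia and infiltrating myeloid cells, and we have fewer Iba1-positive cells. A comparable fall in cell numbers could explain much of the qPCR result without any change per cell. Reference genes won't separate those possibilities, and Iba1 won't distinguish microglia from macrophages.

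We also have to consider the route. Thromboxane receptors act in platelets and vessels, so better perfusion and a smaller infarct could reduce inflammation secondarily. That is plausible, but it would still be an effect of the compound.

So we could conclude that intraventricular SQ29548, started at reperfusion, dampens the post-stroke inflammatory response in the striatum at the time points showing the difference, roughly halving these transcripts and reducing microglia/macrophage accumulation relative to vehicle. The design supports that as it stands. Claiming a direct action on microglia or a change in their phenotype would need cell-resolved measurements and infarct volumes.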